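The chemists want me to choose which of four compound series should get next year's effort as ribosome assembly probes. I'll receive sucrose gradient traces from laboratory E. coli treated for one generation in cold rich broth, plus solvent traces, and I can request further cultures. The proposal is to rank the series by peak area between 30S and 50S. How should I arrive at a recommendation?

A quick ranking could give first place to a series that doesn't target ribosomes at all, and the chemists would spend a year optimizing the wrong activity. Vancomycin acts on the cell wall, yet it gives E. coli a particle near 40S after about one untreated doubling in LB at 15°C. The evidence stops at that condition, but ours is close, and the particle falls inside my scoring window. Nobody knows what it is.

So my main request is a better comparison. I need the doubling time and each minimum inhibitory concentration at our temperature. Then I want a representative of each series beside solvent, vancomycin and tetracycline, at the same multiple of that concentration. We'll add [14C]-uridine with the drugs and collect radioactivity and A260 profiles early and at one doubling, which means one and six hours if we work at 15°C. Wherever vancomycin shares a peak, its area earns no credit for specificity. The early samples may separate them, so I'll look there first.

Next I need to know what the peaks contain. I'll request primer extension for the unprocessed share of rRNA, against the same solvent fractions, and protein mass spectrometry. I'm looking for unprocessed 23S, DeaD and too little of the late-binding proteins.

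I also need their fate. After three hours of labeling, we'll remove the drug and add a 1000-fold excess of unlabeled uridine, with a solvent chase alongside. Label moving into 50S and 70S supports a productive precursor. Label that stays doesn't eliminate a series, because dead-end intermediates stay too. It isn't established that either test would screen out vancomycin's particle.

Last come bulk translation, cell-free translation and ribosomal protein synthesis. These can't replace the cell-wall control, since vancomycin itself spares cell-free translation.

I'll recommend a series only if controls, composition, washout and intact translation all support it. If I have only peak areas, I'll defer the choice.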